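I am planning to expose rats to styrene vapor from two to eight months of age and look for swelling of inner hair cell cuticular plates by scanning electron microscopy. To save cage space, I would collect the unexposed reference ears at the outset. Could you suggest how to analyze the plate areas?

Most people would flag anything larger than the young reference. However, wild-type plates in one FVB/NJ mouse colony enlarge by four months, when area cannot distinguish them from diap3-related swelling. Whether rats do likewise is unsettled, so check yours.

Keep unexposed littermates until eight months, and prepare and image at least three cochleas per group identically. Score both control ages blind, recording plates and bundles separately. If many older control plates are flagged, blame styrene only with further evidence, such as excess bundle fusion or cell loss.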